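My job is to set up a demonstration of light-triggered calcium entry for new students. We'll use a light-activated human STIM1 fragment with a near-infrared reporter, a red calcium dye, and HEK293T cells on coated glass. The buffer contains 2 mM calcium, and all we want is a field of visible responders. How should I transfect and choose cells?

Too little external calcium would be the obvious concern, but 2 mM is ample.

The tool does borrow a component from its host, and when such a component is scarce, more tool needn't give more output. In HIT-T15 β-cells, high expressers actually respond less, probably because actuator and native Orai channels are out of balance. Picking a bright field there could spoil a demonstration.

That requires a host whose own channels can't support the actuator, however, and mine is HEK293T. Nearly all expressing cells of this line respond, and extra Orai1 brings no benefit.

I'll transfect the actuator alone at our ordinary dose and choose a healthy field with clear reporter signal. Then I'll record an unstimulated baseline, switch on the blue light, and follow the rise for about 100 seconds.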